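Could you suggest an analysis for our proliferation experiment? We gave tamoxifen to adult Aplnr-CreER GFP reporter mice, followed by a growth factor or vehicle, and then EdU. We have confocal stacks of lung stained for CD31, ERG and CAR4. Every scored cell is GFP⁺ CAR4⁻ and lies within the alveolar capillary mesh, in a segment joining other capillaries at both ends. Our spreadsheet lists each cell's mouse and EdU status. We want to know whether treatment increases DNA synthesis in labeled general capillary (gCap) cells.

You can use the ordinary comparison of labeling indices.

This driver needs extra care when GFP and CD31 alone define the sample, as in a sort from digested lung. It also labels some arterial and venous cells, which can share capillary markers such as Gpihbp1, and digestion erases their location. Such a sort is only gCap-enriched and may need further validated gates.

Your cells were each identified inside the intact capillary mesh, so arteries, veins and their small branches never entered the count. You need no additional exclusion markers.

For each mouse, divide the number of EdU⁺ scored cells by the total number scored, pooling its stacks. Plot one value per animal. Estimate the treatment effect with a binomial mixed model that has treatment as a fixed effect and a random intercept for mouse, since cells from one animal are not independent replicates. Give the effect with its confidence interval, and report it as a change in EdU incorporation among labeled gCap cells.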